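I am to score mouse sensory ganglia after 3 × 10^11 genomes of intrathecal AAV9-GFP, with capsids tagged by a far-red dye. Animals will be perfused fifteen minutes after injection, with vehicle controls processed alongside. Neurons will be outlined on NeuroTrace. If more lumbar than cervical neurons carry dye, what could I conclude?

Autofluorescence is the obvious worry, but the vehicle controls will set my background.

I am also choosing cells by a stain after a treatment that can hurt them, and injured cells can slip out of such counts. Impaired T cells in tumors can escape the probes used to count them, probably because their receptors are too sparse or weak. Weeks after this vector dose, some very green neurons lack NeuroTrace and others have given way to satellite cell nodules, so uptake and damage could both look too low.

That needs time for expression or a tissue reaction, however, and fifteen minutes allows neither GFP buildup nor nodules. I'll outline on NeuroTrace as usual, apply one dye threshold, and compare levels within each mouse. A consistent difference would mean that label reaches more lumbar neurons early on.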